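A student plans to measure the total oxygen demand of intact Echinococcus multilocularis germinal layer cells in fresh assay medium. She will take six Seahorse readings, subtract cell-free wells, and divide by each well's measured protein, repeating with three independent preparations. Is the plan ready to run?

Model answer. Uneven loading is handled by the protein measurement.

The plan includes a background subtraction, which misleads whenever the blank contains wanted signal. That can happen in these cells when rotenone plus antimycin A defines the blank. For unknown reasons they can ignore both, so the remainder cannot be called non-mitochondrial, and uncoupling must instead be judged by fractional rise and loss of membrane potential.

That error requires a blank made from inhibited cells. Hers contains no cells, and so none of their respiration. Nor is she apportioning consumption between mitochondria and other processes.

The plan is ready. She should subtract the cell-free signal, average the stable readings, and report total oxygen consumption per microgram of protein across the three preparations.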